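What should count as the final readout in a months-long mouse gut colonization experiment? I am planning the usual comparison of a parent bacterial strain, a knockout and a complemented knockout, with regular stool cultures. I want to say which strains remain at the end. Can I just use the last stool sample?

A negative last sample cannot settle that. In streptomycin-pretreated male mice, derivatives of one Klebsiella pneumoniae strain can stay in the gut for two to three months without showing in stool, and a stool-negative complemented mutant can resemble its parent internally. Other systems may share this behavior, so check yours. Keep all animals to one endpoint and selectively plate proximal intestine, ileum, cecum and colon contents separately, alongside fresh stool. Report each site's load, detection limit and proportion positive. Use those for final colonization, and list shedding time separately.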